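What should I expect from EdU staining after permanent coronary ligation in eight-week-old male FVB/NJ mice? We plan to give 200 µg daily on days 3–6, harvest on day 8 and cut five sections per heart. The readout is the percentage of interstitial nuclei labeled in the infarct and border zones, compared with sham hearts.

Best answer: A single early window always makes me ask whose response it was chosen for. When timing suited to fast cells is applied to slower ones, they appear unresponsive simply because they haven't started. That happens to cardiomyocytes in this model. Their labeling peaks around days 12–15, at about 0.5% of border and 2% of infarct nuclei, and the first week shows a tenth as much or less.

You are counting interstitial cells, though, and the first week is when they proliferate most strongly. Your window fits your population. Expect plentiful labeling in and around the infarct and much less in shams. Keep days 3–6, score each zone separately, and treat animals as your replicates.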